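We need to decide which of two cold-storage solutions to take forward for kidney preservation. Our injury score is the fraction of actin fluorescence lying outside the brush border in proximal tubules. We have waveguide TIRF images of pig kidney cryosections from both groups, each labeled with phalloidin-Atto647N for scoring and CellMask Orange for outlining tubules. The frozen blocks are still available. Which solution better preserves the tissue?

The ranking depends on what contributes to the score. Let B be brush border fluorescence and C the remaining true actin fluorescence. The desired score is C/(B + C).

On waveguides, however, combining phalloidin with CellMask adds bright surface deposits, whether the conjugate is Atto647N or Atto565. Excitation extends only about 150 nm and favors material on the surface. If deposits outside the border contribute D, the measured score becomes (C + D)/(B + C + D), which overstates injury. D is unknown and need not be equal between groups, so the ranking could change.

Phalloidin alone does not generate these deposits. Therefore, recut the blocks and choose the solution using sections that never meet CellMask. Put membrane-stained neighbors on other chips and match tubules by their nuclei. Those membrane images contain an added term from chip-bound dye, which you reduce by illuminating through the waveguide until off-tissue intensity levels out.

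Treat old scores as provisional even after excluding spots as probable artifacts. The bias has not been quantified, so check it by imaging single and combined staining identically.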